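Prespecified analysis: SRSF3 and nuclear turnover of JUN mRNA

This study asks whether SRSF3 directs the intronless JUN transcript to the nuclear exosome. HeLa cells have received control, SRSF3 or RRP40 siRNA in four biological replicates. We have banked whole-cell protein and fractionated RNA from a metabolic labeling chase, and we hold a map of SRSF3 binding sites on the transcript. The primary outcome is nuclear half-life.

Interpretation of that outcome will depend first on the state of NEXT, the exosome adaptor containing RBM7, ZCCHC8 and MTR4. These proteins decline when HeLa cells lose SRSF3, potentially enough to explain an entire stabilization. Confirming SRSF3 depletion alone would conceal this.

Protein measurements. Every sample will be immunoblotted for all three subunits, SRSF3, RRP40 and tubulin. Twofold dilutions of control lysate will define the measurable range. The decline is known from westerns and its magnitude and mechanism remain uncertain, so we will report it for each replicate. Any added NEXT knockdowns will receive the same panel, because they can lower other subunits or SRSF3.

Partner transcripts. Reduced proteins will prompt assays of mRNA abundance and splicing. A normal transcript will not overrule the blot.

Specificity. We will add two independent SRSF3 siRNAs, along with SRSF1 and SRSF7 knockdowns as comparators expected to preserve NEXT. Concordant siRNAs will count only against off-target activity.

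Decay capacity. A promoter upstream transcript will be quantified with JUN in nuclear RNA, and the RRP40 arm will serve as positive control. An increase in both after SRSF3 depletion will suggest a general impairment.

Restoration. We will re-express depleted partners and verify the complete complex by western. Continued stabilization will argue against the NEXT explanation only if all three proteins recover, which MTR4 alone is unlikely to achieve.

Test without depletion. As an extension, we will compare decay of JUN constructs with normal or disrupted SRSF3 sites in unperturbed cells, tracking both compartments to detect altered export.

Reporting rule. If JUN is stabilized and NEXT is reduced or unmeasurable, we will state that SRSF3 promotes its turnover directly, through maintenance of NEXT, or both. Neither binding nor nonadditivity with exosome depletion will strengthen that wording. If partner proteins and the control substrate are unchanged, we will judge the indirect route through NEXT unlikely.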